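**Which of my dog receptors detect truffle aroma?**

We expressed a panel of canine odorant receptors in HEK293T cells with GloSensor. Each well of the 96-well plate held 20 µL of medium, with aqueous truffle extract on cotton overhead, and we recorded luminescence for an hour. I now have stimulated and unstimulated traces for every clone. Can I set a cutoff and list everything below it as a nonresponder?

That list could label working receptors as inactive, because your wells were shallow enough to hide modest responses. Expect peaks at 20 µL to be around threefold smaller than at 50 µL. Although aroma has less liquid to cross, the cells may suffer from evaporation or have too little reporter substrate.

Repeat the panel with 50 µL of loading medium over every clone and control, keeping the cotton clear. Subtract each clone's unstimulated trace point by point, and judge the peak of what remains. Check the raw baseline before trusting any fold change, as a small denominator can manufacture a hit. Also put forskolin on a few cotton balls. It cannot travel as vapor, so a signal warns of liquid transfer.

Don't just triple the old values. That multiplies the noise too, and the factor is not established for your receptors. To check it, take a responsive clone through 10 µL increments, extending past 50 µL if there is room. Give each volume its own blanks, and compare corrected peaks relative to 50 µL in three or more independent experiments.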